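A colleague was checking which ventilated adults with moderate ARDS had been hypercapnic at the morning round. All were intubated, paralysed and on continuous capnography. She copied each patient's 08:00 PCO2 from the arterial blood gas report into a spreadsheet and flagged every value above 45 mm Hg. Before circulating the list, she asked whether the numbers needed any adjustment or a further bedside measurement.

Her list can go out as it is. Trouble arises when ordinary end-tidal PCO2 stands in for arterial PCO2, because in ARDS it runs roughly 10 mm Hg low and can hide hypercapnia. In that case, a 10-second end-inspiratory hold followed by a 4-second expiration can close the average gap in stable, passive patients. Her numbers, however, came from arterial blood, so there is no gap to close. A hold would only supply a noisier estimate of something she has already measured. She should apply the usual threshold to the unadjusted values.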